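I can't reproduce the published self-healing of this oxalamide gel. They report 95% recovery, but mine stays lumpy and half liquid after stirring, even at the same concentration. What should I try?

My best bet is that you're breaking it much harder than they did. A 95% figure usually means G′ recovered after brief oscillatory strain in a rheometer, which can leave much of a fibre network intact even with G″ above G′. Stirring tears the gel into lumps and expels solvent. Check what they measured, then try these in order:

1. Match their damage and rest time. Set the gel on the rheometer plate from hot solution, under a solvent trap. If details are missing, use 0.1% strain at 1 Hz, then 100% for 30 seconds, then 0.1% for 30 minutes. Without a rheometer, press two cut faces together and leave them sealed overnight.
2. Match their preparation. Heat until completely clear, compare fast and slow cooling, and age for 24 hours undisturbed. Undissolved seeds encourage coarse fibres that heal poorly.
3. Check the materials. Traces of water, alcohol or salts can alter oxalamide hydrogen bonding, so use their solvent grade and recrystallise the gelator.

If it passes the first test but fails after stirring, you've probably reproduced their result, since a fibrillar gel can heal after 100% strain yet barely recover from several hundred percent. The limit varies, so check a fresh sample at about 700% with the same timings, watching for slip or ejection. If it fails throughout, ask the authors for their exact protocol and a little of their gelator. Keep the lumpy batch, as reheating until clear should reset it for these trials.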